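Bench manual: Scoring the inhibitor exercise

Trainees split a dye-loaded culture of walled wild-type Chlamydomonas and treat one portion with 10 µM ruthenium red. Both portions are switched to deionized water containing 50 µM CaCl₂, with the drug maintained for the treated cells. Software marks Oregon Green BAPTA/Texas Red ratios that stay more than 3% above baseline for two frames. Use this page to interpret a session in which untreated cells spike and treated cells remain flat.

1. Note the strain. Flat traces after dilution can mislead when cells are wall-deficient, because those may be silent without any drug. This culture is walled and its untreated portion spikes, so the standard comparison holds.
2. Divide responders by cells imaged in each portion, keeping the same threshold so that the fractions are comparable.
3. Report uncertainty. Zero responders among n cells gives a 95% upper bound near 3/n, so a responsive minority remains possible.
4. Record that ruthenium red suppressed the response, since treatment is what distinguishes the portions.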